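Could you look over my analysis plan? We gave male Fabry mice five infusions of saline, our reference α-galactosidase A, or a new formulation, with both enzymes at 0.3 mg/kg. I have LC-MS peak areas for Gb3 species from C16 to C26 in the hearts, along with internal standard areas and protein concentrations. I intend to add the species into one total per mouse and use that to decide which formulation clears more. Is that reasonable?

Yes, go ahead with total Gb3. Summing becomes misleading in Fabry mouse kidney, where species with extra ceramide hydroxyls persist through enzyme treatment and mask differences between products. Your samples are hearts, which essentially lack that pool, so the total tracks the substrate that responds.

Quantify each species against the internal standard, normalize to protein, and add them up for each mouse. Compare the formulations using the ratio of their geometric means with a confidence interval, and express each group's remaining Gb3 as 100 × treated/saline.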